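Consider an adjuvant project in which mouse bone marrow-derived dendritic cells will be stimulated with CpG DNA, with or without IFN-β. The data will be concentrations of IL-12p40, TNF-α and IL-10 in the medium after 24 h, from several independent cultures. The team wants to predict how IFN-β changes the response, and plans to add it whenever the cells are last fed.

Most people would calculate one treated-to-control ratio and expect it to be below one for IL-12p40, reasoning that IFN-β induces IL-10 and IL-10 inhibits IL-12p40.

Consider, though, how the number arises. A supernatant holds what the cells secreted, less what was consumed or degraded. Secretion depends on the cells' state when stimulated, and cells that have spent hours in interferon need not be in the same state as cells just meeting it. The ratio must therefore be allowed to depend on the lead time, t:

R(t) = concentration with IFN-β and stimulus ÷ concentration with vehicle and stimulus,

where both IFN-β and vehicle are added t hours before stimulation.

Dosing whenever convenient assumes that R is constant. In C57BL/6 bone marrow-derived macrophages given 2 ng/ml IFN-β and M. tuberculosis H37Rv, that assumption is false. For IL-12p40 at 24 h, R(0) is around one-third, while R(8) and R(12) exceed one. TNF-α also crosses one, by a smaller margin. IL-10 stays above one throughout, so its direction cannot predict the others. What drives the crossing is unresolved, and whether it occurs in CpG-stimulated dendritic cells needs checking.

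The design follows from the formula:

1. Detecting a dependence takes at least two values of t, so add 2 ng/ml mouse IFN-β to separate wells at t = 12 and t = 0.
2. Each ratio needs a denominator, so include stimulated vehicle wells for both, fed identically.
3. Accumulation time must be equal, so add CpG everywhere together and harvest 24 h later.
4. Differences must be judged against scatter, so calculate both ratios for every cytokine in each independent culture.

Similar shifts justify one prediction for that cytokine across both schedules. Ratios that differ beyond scatter call for separate predictions and intermediate times, although they identify no mechanism. If all ratios stay near one, verify the interferon's activity at this dose. The team should fix its dosing times and measure both R(0) and R(12) before pooling anything.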